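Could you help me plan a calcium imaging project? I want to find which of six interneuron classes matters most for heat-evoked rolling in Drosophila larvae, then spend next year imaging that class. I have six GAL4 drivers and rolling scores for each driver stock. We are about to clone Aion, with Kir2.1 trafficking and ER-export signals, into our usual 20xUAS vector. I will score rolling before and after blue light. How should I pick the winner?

Change the vector first. With those signals, 20xUAS Aion can impair behavior before illumination. An important class could then rank low because little rolling remains to be lost, even if its light effect is significant.

Start with 5xUAS, such as pUAST-attB, which can suffice for silencing. The evidence covers only one neuron type, so validate all six drivers. Strong expression is not always harmful: if you switch to KCR1, start with its validated 20xUAS lines.

1. Compare unlit, retinal-fed larvae carrying driver and opsin with driver-only and effector-only controls.
2. If they differ, exclude stray light, close Aion with 595 nm light, and retest. Lower expression if the deficit remains.
3. Score rolling before opening, after about 5 seconds of 460 nm light at 8 mW/cm², and after closing.
4. Benchmark inhibition against GtACR1 under each driver.

Keep the lowest expression that gives a normal baseline, adequate inhibition, and recovery. Then choose the class with the largest drop, treating any class with an abnormal baseline as unresolved.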